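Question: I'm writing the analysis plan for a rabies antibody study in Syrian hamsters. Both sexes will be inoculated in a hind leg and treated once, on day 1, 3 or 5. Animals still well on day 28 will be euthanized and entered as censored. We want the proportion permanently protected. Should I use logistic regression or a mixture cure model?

Best answer: Either model would be inferring a permanent outcome from a brief record of an impermanent treatment. Restraining a self-replicating agent can push failures past the end of observation, leaving a survival curve that looks flat simply because they haven't happened yet.

In your hamsters, virus might persist in the leg or nerves while antibody is cleared. Both models could then count animals due to sicken in week seven as protected, biasing your estimate upward.

In mice, one dose can postpone rabies without preventing it, despite competent immunity and reassuring early brain images. Viral rebound can follow dosing by two to three weeks, and deaths can trail infection by over two months. Those findings aren't uniform across labs, and you will need to check whether hamsters behave likewise.

Change the censoring date first. Allow around four months, longer if events are still occurring, and check survivors' brains by quantitative RT-PCR. Plot Kaplan–Meier curves, and fit a cure fraction only if there is a long plateau. Enter treatment day as a category without forcing a trend. Earlier is usually more protective in mice, but sparse, unexplained evidence suggests that the order can flip, so estimate long-term survival for each of your three days.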